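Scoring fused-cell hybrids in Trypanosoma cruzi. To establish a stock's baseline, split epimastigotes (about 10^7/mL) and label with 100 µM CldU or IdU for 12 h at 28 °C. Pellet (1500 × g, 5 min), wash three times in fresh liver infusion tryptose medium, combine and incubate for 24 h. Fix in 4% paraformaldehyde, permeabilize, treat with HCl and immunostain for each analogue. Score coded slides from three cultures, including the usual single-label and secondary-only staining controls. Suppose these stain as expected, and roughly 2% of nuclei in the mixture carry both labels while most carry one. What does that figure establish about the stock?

A nucleus carrying both analogues has either received DNA from both populations or incorporated the second analogue after mixing. Antibody cross-reaction would be another explanation, but the clean single-label controls address it.

Carryover of free analogue can be sized from the washes. If each dilutes the residual medium roughly 20- to 100-fold, three reduce 100 µM to about 10 nM or less, before final resuspension. That is around ten thousand times below the labelling dose, in a rich medium containing competing nucleosides. Intracellular pools add little, because the cells occupy a tiny fraction of the culture volume. Appreciable carryover would also tend to give a faint second signal in many replicating cells, whereas most nuclei here carry only one label. It is therefore an unlikely source of a distinct double-positive minority.

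The remaining concern is what the percentage counts. Exchange between two cells bearing the same label, or involving an unlabelled cell, is invisible, while division or death during the 24 hours can alter the proportion. The figure is consequently a frequency of detectable hybrids and cannot be read directly as a fusion rate.

The result supports a baseline of roughly 2% hybrid nuclei after 24 hours under these conditions, indicating that the stock undergoes low-frequency fusion or nuclear DNA exchange. It is a reasonable reference for stocks or treatments scored identically. Whether those cells produce stable recombinant progeny is a separate question requiring cloning and genetic markers.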